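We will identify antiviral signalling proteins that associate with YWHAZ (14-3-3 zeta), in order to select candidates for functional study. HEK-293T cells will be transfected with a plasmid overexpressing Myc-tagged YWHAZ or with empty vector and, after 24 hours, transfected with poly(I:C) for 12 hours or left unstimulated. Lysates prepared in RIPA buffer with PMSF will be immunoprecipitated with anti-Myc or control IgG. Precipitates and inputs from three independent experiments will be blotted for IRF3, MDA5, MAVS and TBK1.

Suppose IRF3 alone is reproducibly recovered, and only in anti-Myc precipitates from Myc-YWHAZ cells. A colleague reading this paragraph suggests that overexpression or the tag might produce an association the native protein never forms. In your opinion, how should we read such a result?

Co-immunoprecipitation recovers proteins that stay in a complex with the bait through lysis and washing, whether bound directly or through a partner. Here, the IgG control accounts for sticking to beads and antibody, and the empty-vector control accounts for anti-Myc recognising something else. Recovery in neither, across three experiments, means that IRF3 comes down because Myc-YWHAZ is present.

The colleague's suggestion would require the short Myc peptide to bind IRF3, or excess bait to drive an otherwise negligible association. The first is unlikely. The second is possible, but 14-3-3 zeta is already abundant in these cells, the prey is endogenous, and the complex survives RIPA buffer. Provided the other three proteins are visible in the inputs, their absence also argues against a generally sticky bait. Nothing here points to an artefact, and the aim is only to choose candidates.

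The result should be read as showing that IRF3 associates, directly or indirectly, with Myc-YWHAZ in HEK-293T cells. That is sound grounds for selecting IRF3 for functional study, where the native protein's role will be tested.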